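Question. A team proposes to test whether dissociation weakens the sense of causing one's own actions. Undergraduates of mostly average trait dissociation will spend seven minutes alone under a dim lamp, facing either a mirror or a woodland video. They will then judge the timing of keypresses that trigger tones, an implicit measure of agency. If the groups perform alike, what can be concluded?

Model answer. The inference assumes that one group remains in its ordinary state, yet both receive a substantial treatment. A reference that shifts the outcome in the expected direction conceals part or all of an effect. In tests of proteins that rupture red blood cells, buffer alone can damage more cells than buffer containing a harmless protein, probably because protein coats and shields them. Using buffer as zero then masks real damage.

The woodland video is the buffer here. If both groups become detached, similar timing is possible even when detachment matters. The team could report no detected difference between mirror and video, but could not conclude that dissociation leaves agency intact.

Watching a neutral nature video alone in dim light is itself a mild induction, raising depersonalization/derealization in average and high dissociators. Controls should instead read a neutral article for seven minutes under the same lamp. Reading appears to be a better baseline, although it increases absorption, and evidence for an agency difference is modest. Measure both states at baseline, after the activity and after an immediate, short timing task, and confirm that readers' detachment has not risen.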